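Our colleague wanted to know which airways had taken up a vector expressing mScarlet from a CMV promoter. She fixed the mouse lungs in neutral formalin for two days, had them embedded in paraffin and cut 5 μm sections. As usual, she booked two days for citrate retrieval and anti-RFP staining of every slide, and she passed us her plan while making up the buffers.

Cells packed with mScarlet can stay visibly fluorescent after paraffin processing, because only a fraction of the protein needs to survive. Her hot retrieval could destroy that remainder. She should first spend an hour dewaxing one slide in xylene, rehydrating it, mounting it in aqueous DAPI antifade and imaging by widefield, with reporter-negative lung at identical settings. An adjacent section should be kept for antibodies in case the signal is weak, absent or doubtful. Labs report mixed survival even with strong expression, so she should check her processing against immunostaining in a known positive lung.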